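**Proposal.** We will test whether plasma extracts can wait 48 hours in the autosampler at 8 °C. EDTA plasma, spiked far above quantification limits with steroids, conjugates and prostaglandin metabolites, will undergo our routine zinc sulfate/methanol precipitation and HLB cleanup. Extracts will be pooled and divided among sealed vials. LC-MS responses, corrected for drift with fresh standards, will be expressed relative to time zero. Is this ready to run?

**Review.** The plan discards a fraction to which the targets can stick, and such steps lower totals and alter proportions. Here the protein pellet probably takes some bound analyte. If you needed the best recovery from plasma, I would ask for 15 minutes of proteinase K digestion at 37 °C before precipitation.

To distort a stability result, however, that loss would have to differ between time points. All your vials come from one pool, made after the pellets are gone. Whatever share was lost is equally absent at zero and 48 hours, and cancels in the ratio. The plan is ready, so use your routine preparation and run it as written.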